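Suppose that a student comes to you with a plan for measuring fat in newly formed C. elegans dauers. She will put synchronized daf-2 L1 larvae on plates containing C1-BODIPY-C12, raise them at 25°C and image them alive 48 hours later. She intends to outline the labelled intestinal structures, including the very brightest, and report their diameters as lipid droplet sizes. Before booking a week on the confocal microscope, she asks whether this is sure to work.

You can tell her that her reading is sound. In daf-2 dauers that have just formed after this feeding, the bright structures are predominantly lipid droplets. Someone may urge her to remove them as gut granules, the lysosome-related organelles of the intestine, but that would delete real fat stores from her measurements.

Why can we be so firm? At this point the labelling looks much the same when a glo-4 mutation takes the gut granules away. Most of the droplet protein CGI-58::GFP sits closely against structures marked by the red dye. Labelled structures also float with the triglyceride-rich fraction of a lysate. None of this certifies every single spot, so her paper should say "predominantly".

Now let us go through her steps. She must have the dye on the plates from L1, as she intends, because a dauer does not eat. She should hold the synchronized larvae at 25°C and collect them at 48 hours, which is dauer day 0. If she has several groups, each must be imaged at the same elapsed time. Droplets are largest at around 32 hours and shrink afterwards, so a careless timetable can create a difference in size. She should then outline the structures with no upper limit on brightness. If two genotypes differ, she can confirm the size difference with fixed BODIPY or Oil Red O staining.

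Her confidence should stay with these conditions. The same reading is unproven for older dauers, wild-type dauers and other vital dyes. Should she move to any of those, she should image a glo-4 version alongside, with the same stage, dye and settings. If the pattern survives, gut granules contribute little to it.

For the experiment she has actually proposed, she should book the microscope, keep the bright structures and score them as droplets.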